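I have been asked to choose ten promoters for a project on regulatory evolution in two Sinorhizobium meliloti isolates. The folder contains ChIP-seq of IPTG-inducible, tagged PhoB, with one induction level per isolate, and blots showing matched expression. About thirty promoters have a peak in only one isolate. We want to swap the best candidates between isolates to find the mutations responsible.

A swap only makes sense if the difference lies in the promoter. My blots leave another explanation open: the phosphorylated share of PhoB could differ about fivefold, concealing common sites in either isolate. Peak totals won't settle that, since some regulators gain peaks as phosphorylation falls.

Before cloning, I need replicated ChIP-seq of both isolates at a low IPTG dose and at roughly four times that, with untagged and uninduced controls. I'll confirm that protein rises and run cold, unboiled extracts on Phos-tag gels, dividing shifted signal by total signal.

Any promoter passing the same cutoff in both isolates, at either dose, comes off my shortlist. Then I'll plot enrichment site against site, with promoters and other regions apart, and read the plots beside the phosphorylation values. Weak peaks over identical DNA that strengthen with IPTG would point to activity.

Extra induction may not close the gap, and labs disagree on how general this is. I'll check by deleting the kinase in the more phosphorylated isolate and repeating ChIP-seq. Unexplained candidates with promoter changes get cloned first.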